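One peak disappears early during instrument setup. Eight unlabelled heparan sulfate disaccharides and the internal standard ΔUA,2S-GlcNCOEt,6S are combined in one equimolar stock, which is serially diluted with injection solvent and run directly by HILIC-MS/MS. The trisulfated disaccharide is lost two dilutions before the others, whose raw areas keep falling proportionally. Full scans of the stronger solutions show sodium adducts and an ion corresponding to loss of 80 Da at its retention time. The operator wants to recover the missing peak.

Treat this as ordinary sulfate loss and adduct formation. An analogue internal standard can set a detection floor when its concentration stays fixed while the analytes fall. Its background then props up the signal of its closest relative, here ΔUA,2S-GlcNAc,6S. In this series, however, the standard is diluted along with everything else, so there is no constant contribution to create a floor. The proportional fall in the other areas agrees with that.

Work on the trisulfated species directly.

1. Inject a middle dilution while lowering the source fragmentation voltage and temperature in steps. Keep the settings that give the strongest stable intact precursor.

2. Reduce sodium by preparing fresh mobile phase with MS-grade solvents and ammonium buffer in clean containers.

3. Confirm that the selected precursor is the most abundant intact charge state.

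4. If the response still drops disproportionately, compare vial types and fresh dilutions to test for adsorption.

Repeat the series, and confirm the lowest usable level with replicate injections.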